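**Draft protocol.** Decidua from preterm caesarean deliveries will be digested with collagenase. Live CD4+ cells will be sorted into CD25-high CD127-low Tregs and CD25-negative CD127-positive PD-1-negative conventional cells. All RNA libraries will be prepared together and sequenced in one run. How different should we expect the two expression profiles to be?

**Comments.** Sequencing batch effects would be the obvious concern, but all libraries share one preparation and run.

More important is that each population must fit a stereotype to be collected. Dropping the members that don't fit exaggerates the expected pattern. Protein studies likewise lose real subunits by insisting that partners capture each other in both directions.

At term, these gates can omit CD127-positive Tregs and PD-1-high cells that are probably conventional effectors. I therefore suspect inflated differences, with shared activation genes appearing Treg-specific. Findings are inconsistent across labs, and preterm tissue needs its own validation.

1. Add CD26, and provisionally gate Tregs as CD25-high CD26-low, irrespective of CD127.
2. Gate conventional cells as CD25-low/intermediate, irrespective of PD-1, leaving a gap.
3. Stain spare aliquots from several donors for FOXP3 and Helios.
4. Choose between the decidual Treg gates on purity and recovery, keeping CD25/CD127 for blood.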